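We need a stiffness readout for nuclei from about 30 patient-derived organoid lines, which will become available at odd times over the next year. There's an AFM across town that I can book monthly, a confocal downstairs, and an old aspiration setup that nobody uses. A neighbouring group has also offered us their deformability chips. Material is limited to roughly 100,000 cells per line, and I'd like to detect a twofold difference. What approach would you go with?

I'd revive the aspiration setup, ideally on the confocal. It needs few cells, gives a direct mechanical measurement, should resolve a twofold difference, and is available whenever a line is ready. Give yourself a month to prove it works on an expendable line.

Dissociate organoids at a fixed time after passage, add a live DNA stain, and treat with about 1 µM latrunculin A for 30 minutes to reduce the actin contribution. Aspirating nuclei within cells avoids isolation losses, although keratin will still contribute. Use BSA-coated pipettes of consistent bore, around 3 to 5 µm, and record nuclear tongue length for 60 to 120 seconds after a pressure step. Start near 1 kPa, adjust during the pilot, and report compliance at a fixed time.

Aim for 20 to 30 nuclei from each of three independent cultures per line, allowing around 10,000 cells and half a day per session. If variation between cultures is about 20%, that should detect twofold in a planned comparison. A single harvest can't separate line differences from preparation differences.

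Your biggest risk is drift over the year. Freeze a large batch of one reference line as viable cells, measure it every session, and keep temperature and time since dissociation constant. In the pilot, check that you can detect softening after lamin A/C knockdown.

The AFM is my fallback, and becomes the better choice if the rig needs major repairs and you can bank and regrow lines for monthly batches. If you bank isolated nuclei instead, store every line the same way and first compare fresh and thawed halves of one preparation. Nuclei frozen in concentrated glycerol can stay shrunken back in buffer, which might stiffen them enough to mimic your twofold difference.

Chips are better if they are parallel micropipette arrays proven with small inputs. Fast flow-through designs mostly report whole-cell deformability and can consume your sample during setup. Confocal imaging alone won't give stiffness, but use spare cells to record nuclear size, lamin A/C and DNA content, since ploidy differences between patient lines can confound the comparison.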